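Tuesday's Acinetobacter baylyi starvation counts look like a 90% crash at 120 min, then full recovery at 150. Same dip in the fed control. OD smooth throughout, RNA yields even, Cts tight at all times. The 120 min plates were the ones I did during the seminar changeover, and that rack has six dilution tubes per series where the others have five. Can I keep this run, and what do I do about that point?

Yes, keep the run. The 120 min samples almost certainly went through one extra tenfold dilution. If you plated from the end of a six-tube series and calculated as though there were five, you would get exactly this apparent 90% drop. The matching dip in the fed control, smooth OD and steady RNA all agree, and a real tenfold recovery in 30 minutes is too fast for A. baylyi growth.

Check the tube and plate labels against your notes while you still have the rack. If they establish which dilutions you plated, recalculate with the true factor, which should multiply both counts by ten. Keep the original numbers and record the reason for the correction. If the colony numbers are very low, note that the point is less precise.

If you cannot establish what was plated, omit the 120 min counts from both arms and state that a dilution error was suspected. A better fit to the curve is not enough by itself to justify rescaling. The OD and qPCR data for that time remain usable either way.

There is no need to repeat the experiment for this, as your next planned replicate will cover the point. Labelling each tube and plate with its dilution beforehand makes interruptions much less troublesome.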